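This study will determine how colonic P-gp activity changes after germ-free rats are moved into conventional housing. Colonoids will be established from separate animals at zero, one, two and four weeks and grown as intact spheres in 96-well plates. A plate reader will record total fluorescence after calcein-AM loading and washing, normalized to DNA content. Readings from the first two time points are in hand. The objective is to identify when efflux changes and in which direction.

Plate fluorescence will be reported without inferring any direction of P-gp change. Acquiring microbes can induce dye-activating carboxylesterases alongside P-gp, so readings may climb while pumping strengthens. Whole-well totals also include luminal contents, and DNA normalization fixes neither problem.

The primary endpoint will be each rat's tariquidar-sensitive digoxin efflux across barrier-verified monolayers. We will calculate basolateral-to-apical over apical-to-basolateral permeability, with and without inhibitor, and compare time points. Because esterase confounding is unconfirmed in these cultures, lysate hydrolysis rates will be examined separately and will not be used to rescale fluorescence.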